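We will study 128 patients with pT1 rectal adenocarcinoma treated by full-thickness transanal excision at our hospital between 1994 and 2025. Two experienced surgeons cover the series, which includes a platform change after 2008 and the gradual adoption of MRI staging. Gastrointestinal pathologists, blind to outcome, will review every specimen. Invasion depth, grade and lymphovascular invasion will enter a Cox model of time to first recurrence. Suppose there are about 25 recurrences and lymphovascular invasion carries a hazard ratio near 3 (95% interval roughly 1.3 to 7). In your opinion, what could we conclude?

My first thought is whether three decades of changing practice could manufacture this association. Earlier patients may have had more missed nodal disease or poorer excisions, but to confound the result, era must also track lymphovascular invasion. Fresh, blinded pathology review removes most diagnostic drift, and the same two surgeons performed full-thickness excisions throughout. Even if early cases had twice the recurrence hazard and made up 60% of invasion-positive patients against 40% of the rest, I calculate only roughly 15% inflation. That is far short of threefold. The Cox model also accommodates the shorter follow-up of recent cases.

I also wonder whether some patients with adverse features received further treatment. That should be reported, but it would probably weaken the association. Meanwhile, 25 events for three predictors is thin but workable, and the wide interval already reflects that.

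I would conclude that lymphovascular invasion is associated with a higher recurrence hazard after local excision, allowing for depth and grade, which fits its role as a route of spread. The best estimate is about threefold, although anything from a modest to a large increase is compatible with the data. I would expect this to survive adjustment for era. It would not establish that depth and grade are unimportant, or that completion surgery improves outcomes.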